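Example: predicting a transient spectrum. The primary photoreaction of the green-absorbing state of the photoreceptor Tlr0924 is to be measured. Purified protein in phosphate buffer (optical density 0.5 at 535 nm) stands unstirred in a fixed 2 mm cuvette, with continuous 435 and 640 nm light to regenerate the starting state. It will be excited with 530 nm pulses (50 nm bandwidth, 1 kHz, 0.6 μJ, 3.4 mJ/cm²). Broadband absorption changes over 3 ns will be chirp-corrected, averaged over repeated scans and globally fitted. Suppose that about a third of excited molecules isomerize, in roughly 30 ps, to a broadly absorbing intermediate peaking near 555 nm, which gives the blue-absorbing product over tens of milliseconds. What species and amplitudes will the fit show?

The fit will describe a mixture of the green-absorbing state and accumulated intermediate, so it will not give a clean 30 ps conversion with a one-third yield. The true reaction should be weak and overlaid by the intermediate's own response to light. The amplitudes cannot be predicted from the information given.

The reason is that the same molecules are hit repeatedly. A fluence of 3.4 mJ/cm² at 530 nm is about 9 × 10¹⁵ photons/cm². With a rough absorption cross-section of 10⁻¹⁶ cm², each pulse excites around half the molecules in the beam and converts perhaps 15 to 20%. The starting state is therefore heavily depleted within about ten pulses, or 10 ms, before most of the intermediate has decayed.

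Nothing replaces it quickly enough. The pulse energy and fluence imply a spot about 150 μm across, which protein takes roughly tens of seconds to leave by diffusion. The continuous light can recycle the blue-absorbing product, but only after that product has formed. Each converted molecule thus spends tens of pulses as an intermediate whose broad 555 nm band overlaps the pump well.

Expect a bleach that includes the intermediate's band, extra excited-state decay components, and possibly signals from its photoreversal or further reaction. A global fit could easily present these as additional steps or parallel populations of the starting state. Blue-absorbing product will also accumulate, mostly reducing the signal because it absorbs little at 530 nm. Averaging scans only reproduces this steady mixture more precisely.

Flow or translate the sample by more than a spot width between pulses, roughly 0.2 m/s or faster, and allow regeneration before it returns. Then confirm that normalized signals do not change with repetition rate or reduced fluence. The fit should then show an excited state decaying in about 30 ps, with two-thirds returning to the starting state and one-third forming a 555 nm intermediate that persists beyond 3 ns.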